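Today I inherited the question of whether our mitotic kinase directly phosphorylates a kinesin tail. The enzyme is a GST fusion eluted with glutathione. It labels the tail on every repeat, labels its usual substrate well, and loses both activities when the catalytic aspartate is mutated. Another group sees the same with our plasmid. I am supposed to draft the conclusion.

I cannot credit the kinase yet. GST preparations can phosphorylate proteins that untagged enzyme does not, while passing both controls, and the other group shares our construct. I will cleave half a batch, remove tag and protease, and mock-treat the remainder. Both halves get both substrates, at equal enzyme molarity in the linear range. If the background-corrected ratio of tail to usual substrate holds, I can claim direct phosphorylation in vitro. Losing only the tail signal means dependence on the tagged preparation. Meanwhile, my draft will say that tag independence is untested.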